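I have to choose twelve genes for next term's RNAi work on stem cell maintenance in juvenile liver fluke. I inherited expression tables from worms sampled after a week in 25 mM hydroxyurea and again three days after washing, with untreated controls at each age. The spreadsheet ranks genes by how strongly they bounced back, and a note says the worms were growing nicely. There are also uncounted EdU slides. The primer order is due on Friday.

Ordering from that ranking could spend the term on growth and stress genes. After this treatment, flukes can enlarge while proliferating cells remain scarce, so the genes I want may sit at the bottom.

That expectation has slender support, so I will count the slides first. If EdU remains low, I will divide expression by same-age controls and choose twelve genes that fell and stayed down with nanos and argonaute. Bouncing back becomes a requirement only if the slides show that proliferation recovered at this dose.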